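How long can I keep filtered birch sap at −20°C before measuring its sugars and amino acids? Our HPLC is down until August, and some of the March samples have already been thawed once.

Filtered sap should keep for six to twelve months at −20°C, so August is fine. One brief, cold thaw is unlikely to matter, though hours at room temperature can alter sucrose and glutamine.

1. Move the samples to −80°C if you can. Otherwise, keep them tightly capped in a freezer without automatic defrost.
2. Mark the thawed tubes, and don't thaw anything just to aliquot it.
3. In August, thaw in the fridge and mix thoroughly, because freezing concentrates solutes unevenly. Take portions for both assays and run them that day.

If you have thawed and never-thawed tubes from the same collection, compare those first. Agreement within normal assay variation means you can use the rest, though I'd exclude any that are newly cloudy or smell sour.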